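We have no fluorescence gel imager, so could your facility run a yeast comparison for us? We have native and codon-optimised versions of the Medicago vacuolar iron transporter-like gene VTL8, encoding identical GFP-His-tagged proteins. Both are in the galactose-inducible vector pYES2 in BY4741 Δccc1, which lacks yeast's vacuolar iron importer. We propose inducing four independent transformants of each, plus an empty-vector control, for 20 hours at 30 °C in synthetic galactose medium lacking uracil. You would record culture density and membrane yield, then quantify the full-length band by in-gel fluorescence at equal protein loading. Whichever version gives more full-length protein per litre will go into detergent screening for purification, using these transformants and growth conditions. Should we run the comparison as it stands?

I need this comparison to identify which construct supplies more intact protein for purification. In-gel fluorescence works because mature GFP stays folded in SDS when samples are not boiled, and that is ordinary handling for the assay.

A vacuolar protein makes me wonder about the tag, which could face an acidic, protease-rich lumen. Mild acid quenching should reverse in sample buffer, though, and clipped GFP runs separately from the full-length band. Clipped protein would also lose its purification tag, so I want it excluded. Since both genes encode the same protein, fluorescence per molecule should be comparable. Faster translation might produce more misfolded, dark material, but that is unlikely to be useful for purification anyway.

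Next I consider the host. Cells lacking Ccc1 are sensitive to high iron, but ordinary synthetic medium contains only about a micromolar, far below the millimolar levels used to challenge them. BY4741 is a uracil auxotroph, so pYES2 selection works. Expression could slow growth unequally, making a bright band at equal loading misleading. However, I will have density and membrane yield, so I can multiply signal per microgram by total membrane protein per litre.

Plasmid copy number will vary, and four transformants each will show whether the difference exceeds that scatter. The empty vector identifies background fluorescent bands. Could the ranking change with another induction time, temperature or strain? It could, but these same transformants and conditions will supply the detergent screen, so this is the ranking they need. Whether the protein extracts well is what that screen will establish.

I find nothing that would change the design. We should run the comparison as it stands and take forward the version giving more full-length protein per litre.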